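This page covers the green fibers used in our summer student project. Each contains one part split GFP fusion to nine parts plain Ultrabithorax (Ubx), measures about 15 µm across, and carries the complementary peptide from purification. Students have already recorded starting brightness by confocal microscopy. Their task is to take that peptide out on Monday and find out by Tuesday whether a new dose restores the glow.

Salt matters most here. Without enough, the emptied GFP's negatively charged rim seems to cling to positive Ubx, leaving fibers dark and unresponsive. Use 1.0–1.25 M NaCl for stripping and refolding alike. Expect little rebinding at 0.5 M and excessive background at 1.5 M.

1. Base every bath on 50 mM Tris and 50 mM NaH2PO4, and soak for 10 minutes each.
2. Dislodge peptide at pH 2.0 with 1.25 M NaCl, 0.1% SDS and 100 mM 2-mercaptoethanol.
3. Rinse at pH 8.75 with 0.3 M NaCl, a deliberate exception.
4. Refold at pH 7.5 with 1.25 M NaCl to shield the charges, 0.1% CHAPS to remove SDS, 10 mM 2-mercaptoethanol and 10 mM imidazole. Repeat with 20 mM imidazole.
5. Leave fibers overnight at 25°C in 100 mM sodium phosphate, 0.5 M NaCl, pH 8.0, with or without 120 µM peptide.
6. Compare the groups after correcting for diameter and blue autofluorescence, relative to untreated fibers. This check matters because the recipe rests on few replicates.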